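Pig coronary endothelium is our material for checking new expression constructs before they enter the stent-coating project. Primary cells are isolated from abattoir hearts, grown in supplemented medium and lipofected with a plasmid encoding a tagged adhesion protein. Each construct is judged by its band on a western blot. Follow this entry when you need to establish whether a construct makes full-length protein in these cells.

1. Keep 5 µM MRT67307 present from just before lipofection until 24 hours, replenishing it when you rinse away complexes at four hours. It inhibits TBK1/IKKε, whose response to foreign DNA probably makes good constructs look weak. Shorter exposure fails.
2. Limit DNA to about 2.5 µg per million cells in complete medium, because extra plasmid is an unreliable fix.
3. Give one drug-free day before blotting. Expression persists.
4. Titrate from zero to 5 µM initially, because the roughly four- to fivefold gain in human aortic cells may not carry over to pig.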